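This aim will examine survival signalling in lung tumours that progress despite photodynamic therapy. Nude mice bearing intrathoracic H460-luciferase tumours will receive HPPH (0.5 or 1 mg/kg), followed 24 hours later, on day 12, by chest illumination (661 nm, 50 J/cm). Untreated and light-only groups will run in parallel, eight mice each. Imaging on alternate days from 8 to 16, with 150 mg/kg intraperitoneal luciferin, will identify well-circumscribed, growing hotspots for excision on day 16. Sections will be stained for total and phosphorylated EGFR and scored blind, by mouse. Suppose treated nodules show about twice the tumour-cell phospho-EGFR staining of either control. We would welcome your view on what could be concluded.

My first question is whether a brightening hotspot really marks surviving tumour. Photodynamic therapy causes inflammation and vascular leak, which could improve luciferin delivery. But only living, luciferase-expressing tumour cells make appreciable light, and luciferin is a small molecule that already leaves vessels readily. Vascular shutdown, hypoxia and effusion would tend to dim the signal. To make a regressing nodule appear to grow, improved delivery would have to outpace cell loss through both days 14 and 16, when the acute leak should be subsiding. That seems unlikely to dominate, and the sections will show whether each nodule contains viable, dividing tumour. The phospho-EGFR measurement itself does not depend on luciferin.

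I also wonder whether the growing nodules simply escaped illumination, since light dose varies across a chest. Some may have been underdosed. However, nodules untouched by treatment should resemble controls, so including them would dilute a twofold difference. Selecting growing hotspots in every group limits bias from growth alone, and the light-only group accounts for the illumination procedure.

Then I consider whether twice the staining could just mean twice the receptor. The total EGFR stain addresses that. If it is steady, the result points to greater phosphorylation per receptor, and if it rises in parallel, increased abundance contributes. Either way, the tumour cells contain more phosphorylated receptor, although staining is only semiquantitative.

I would conclude that nodules persisting and apparently growing four days after HPPH photodynamic therapy have elevated tumour-cell EGFR phosphorylation, consistent with treatment-associated survival signalling. That is a sound result for this aim. It leaves open whether treatment induced the state or spared cells already in it, and whether EGFR drives their survival. Combining photodynamic therapy with EGFR inhibition would test that last point.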